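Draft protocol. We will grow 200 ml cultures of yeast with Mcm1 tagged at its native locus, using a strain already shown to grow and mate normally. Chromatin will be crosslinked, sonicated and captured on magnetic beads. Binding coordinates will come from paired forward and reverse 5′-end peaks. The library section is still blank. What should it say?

Comments. Reviewers often fear that a tag disables the protein, but normal growth and mating make that unlikely.

The blank section matters because it decides which ends get measured. Whenever a location is calculated from the edges of a captured object, those edges must still surround it at readout. Cutting afterwards can leave fragments that lie wholly to one side.

Here the useful edges are the sonication breaks around Mcm1. Filling the gap with on-bead tagmentation would replace them with Tn5 cuts, and the off-site pieces would be recovered too, probably because Tn5 holds them together. With strands mixed and inserts skewed longer, coordinates would be less reliable and motifs could be misassigned.

Tagmentation gives poorer resolution than ligation for this analysis, so write the section as follows:

1. Sonicate consistently toward short fragments.
2. After capture, elute, reverse crosslinks and purify.
3. End-repair, A-tail, ligate adapters with T4 DNA ligase and index by PCR.
4. Remove dimers while keeping short inserts, and sequence paired-end.
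5. Plot each strand around isolated motifs in 200 bp and 2 kb windows, because the narrow view hides shoulders.
6. Measure the lobe separation d, shift each strand inward by d/2, smooth, and call summits.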